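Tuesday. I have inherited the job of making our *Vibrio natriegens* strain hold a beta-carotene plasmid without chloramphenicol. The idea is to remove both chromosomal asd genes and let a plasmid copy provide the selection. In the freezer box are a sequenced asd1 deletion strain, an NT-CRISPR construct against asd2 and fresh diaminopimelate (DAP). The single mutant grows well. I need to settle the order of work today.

Most people would knock out asd2 on DAP plates and add the plasmid afterwards, as in *E. coli*. I expect that to give me no mutants. This organism apparently cannot live on supplied DAP, perhaps for lack of import, and switching editing methods would not fix that. My healthy single mutant proves nothing, since Asd2 still works.

So the plasmid goes in first. I will add constitutive asd1, which supports growth alone, and check that the construct contains neither my guide target nor my deletion arms. Its origin and marker must also be compatible with the editing plasmid.

Then I will delete asd2 on our usual salty medium with both antibiotics. I will identify mutants by PCR from outside the arms and sequence both loci. A DAP-dependence screen would miss them all.

The evidence is only failed constructions, so I will also edit an empty-vector strain on DAP. Deletions in the complemented strain alone would implicate rescue.

Afterwards I will cure the editing plasmid, drop the antibiotics and follow retention through a production-length culture.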